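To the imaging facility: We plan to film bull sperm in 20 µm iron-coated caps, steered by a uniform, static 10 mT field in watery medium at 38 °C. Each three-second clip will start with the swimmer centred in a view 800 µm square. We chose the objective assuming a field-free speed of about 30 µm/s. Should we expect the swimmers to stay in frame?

Your estimate comes from an unsteered swimmer, and a beating tail can perform differently once the body it pushes is restrained. A steering field can indeed make capped sperm 1.6–1.7 times faster, probably by limiting head yaw and so changing the waveform. Yours may cover about 150 µm per clip instead of 90.

For that to matter, though, it would have to carry them to the edge, which is at least 400 µm away. Even an uncapped cell, at roughly 85 µm/s, travels only about 250 µm in three seconds. Expect them to stay in frame, and book the session with the objective you chose.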